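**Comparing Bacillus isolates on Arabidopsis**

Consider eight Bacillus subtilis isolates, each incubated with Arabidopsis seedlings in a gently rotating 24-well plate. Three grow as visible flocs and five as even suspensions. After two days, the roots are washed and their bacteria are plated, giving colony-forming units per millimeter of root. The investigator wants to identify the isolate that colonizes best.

These counts measure only what survives washing. Floc formers can build biofilms thicker than the root, and most of that material may shear off, especially if washing continues until no flocs remain. Rinse all roots briefly and identically, and image spare roots on either side of that step. Then measure spread: place a colonized seedling with a sterile one in fresh medium, adding no other bacteria, and plate the second root after 48 hours of gentle shaking. Where images reveal large losses, treat the original counts as minimums and let spread weigh more in any disagreement.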